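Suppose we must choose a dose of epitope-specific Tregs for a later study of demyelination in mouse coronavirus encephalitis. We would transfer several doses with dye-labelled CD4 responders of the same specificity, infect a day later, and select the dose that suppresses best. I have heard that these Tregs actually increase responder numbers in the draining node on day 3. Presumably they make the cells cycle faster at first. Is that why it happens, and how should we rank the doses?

Begin with what a node count contains:

Cells present = cells that entered + cells added by division − cells that died − cells that left.

A harvest measures only the total. Faster division raises it, but so do greater entry and slower exit.

Next consider the dye. Each division halves a cell's fluorescence, but the profile includes only cells still in the node. If divided cells leave control nodes and linger in Treg-treated nodes, the treated sample will be both larger and dimmer without any cell cycling faster.

Now follow the departing cells. They supply the spleen and brain, so delayed exit predicts a shortage there alongside the node surplus.

In this model, Tregs do lower spleen and brain counts throughout days 3 to 5. Node counts are above control on day 3, below on day 4 and above on day 5. Dye dilution there is increased on day 3, and division is inhibited afterwards. Retention is therefore a likely reason, though a brief rise in recruitment, or in division as you suggest, remains possible. To separate division from exit, the first thing to try would be comparing mice with and without Tregs under the egress blocker FTY720.

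Your ranking need not wait for that answer. Whatever the cause, a single node count could make you discard an effective dose, so proceed as follows.

1. Harvest every dose group and a group without Tregs on days 3, 4 and 5.
2. Obtain absolute responder counts from node, spleen and brain, excluding transferred Tregs.
3. For each organ and day, divide each dose group's mean count by the control mean. Rely on day 5 for the brain, since few responders arrive earlier.
4. Compare node and spleen dye profiles, remembering that divisions beyond about nine cannot be distinguished.
5. Carry forward the dose that most consistently lowers the spleen and brain ratios while reducing division on days 4 and 5, even if its day 3 node ratio exceeds one.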